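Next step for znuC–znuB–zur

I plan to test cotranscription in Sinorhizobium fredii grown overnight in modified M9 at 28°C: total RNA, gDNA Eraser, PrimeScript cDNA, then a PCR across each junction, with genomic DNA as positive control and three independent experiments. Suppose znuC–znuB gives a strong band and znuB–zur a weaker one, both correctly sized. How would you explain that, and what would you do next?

I'll follow the template from cell to gel. A junction product needs a molecule spanning both primer sites, which could be RNA or chromosomal DNA carried through extraction. The gDNA Eraser should remove most of that DNA, although endpoint PCR can detect traces, and the genomic positive control cannot reveal them. To explain both bands, DNA would have to survive at similar levels in three treated preparations, and it should reproduce the relative intensities of the genomic control. I think that is less likely than real transcript, particularly as low-zinc medium should favour znu expression, but a reaction without reverse transcriptase would settle it cheaply.

Next I ask what gets left behind. Some polymerases may stop before zur, and downstream RNA may be cleaved or degraded, especially in an overnight culture. Reverse transcription can also stall at structured regions. Then PCR adds its own bias: a modest efficiency difference compounds over thirty cycles into a severalfold difference in product. That is easily enough to explain a weaker band, so I can't infer termination from brightness.

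My reading is that znuC, znuB and zur are most likely cotranscribed, with the weaker band reflecting either less efficient amplification or fewer intact transcripts across that junction. I would run no-RT and water controls on the same preparations at the same cycle number, and sequence both products. With clean controls, I would amplify from znuC through to zur on zur-primed cDNA to show that one molecule covers all three. If the intensity difference matters, I would measure both junctions by qPCR against genomic DNA standards.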